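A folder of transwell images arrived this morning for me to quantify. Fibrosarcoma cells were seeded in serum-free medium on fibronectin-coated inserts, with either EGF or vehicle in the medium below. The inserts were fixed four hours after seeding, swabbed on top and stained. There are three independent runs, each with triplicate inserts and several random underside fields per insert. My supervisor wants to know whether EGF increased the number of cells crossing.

Can the underside stand for the cells that crossed? It falls short when cells come through and later drop into the well, which is mainly a concern in assays lasting a day or more, particularly with serum on top or a treatment that weakens anchoring. In those cases I would want the lower wells counted.

These inserts were fixed at four hours, with no serum above. The cells had only recently reached an adhesive surface and had little time to leave it. The ordinary count suits this experiment, and I see no reason to request another run.

I will hide the group labels, count stained cells by one consistent rule, and take care not to score empty pores. Next I will average the fields within each insert and the inserts within each run. Since membrane size and magnification are the same throughout, cells per field can be compared directly. I will report the EGF effect relative to vehicle with its uncertainty, treating the three runs as the replicates and stating the incubation time.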